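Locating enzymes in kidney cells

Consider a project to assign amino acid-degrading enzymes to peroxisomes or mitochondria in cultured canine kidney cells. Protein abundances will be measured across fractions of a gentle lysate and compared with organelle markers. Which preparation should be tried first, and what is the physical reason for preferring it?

Profiles form as organelles carry their proteins into different fractions. In one gently lysed human line, finely stepped differential centrifugation separates this pair better than 8–18% iodixanol, which nevertheless distinguishes them and resolves more overall. Mitochondria pellet earlier, but the advantage's cause is unsettled: their larger size may explain it, or that gradient may be too light. Laboratories' results differ, and pelleting followed by denser iodixanol works in mouse liver. For kidney cells, pilot nine pellets plus supernatant. Adopt the scheme if both organelles' markers separate reproducibly from each other and from endoplasmic reticulum, lysosomes and endosomes.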